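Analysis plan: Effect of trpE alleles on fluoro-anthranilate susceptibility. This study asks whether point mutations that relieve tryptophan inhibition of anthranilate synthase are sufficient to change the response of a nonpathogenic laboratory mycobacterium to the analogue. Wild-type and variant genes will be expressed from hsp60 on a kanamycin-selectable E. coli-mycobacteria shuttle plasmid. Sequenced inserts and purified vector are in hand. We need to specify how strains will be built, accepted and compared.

Variant ligations will go directly into the mycobacterium and be verified there. Building them in E. coli may yield no correct clones, however many colonies are picked, because hsp60 is active in that host. Unregulated TrpE may deplete chorismate or overproduce anthranilate, and we will not rely on rich medium or the lack of its partner subunit to prevent harm.

1. We will prepare electrocompetent mycobacteria before ligating and reserve most of each variant ligation for them. The wild-type plasmid may be built in E. coli.
2. We will clone directionally or dephosphorylate the vector, since screening out empty plasmids in mycobacteria is slow. A vector-only ligation will measure background.
3. Ligations will be desalted into water and electroporated, starting with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω. Because efficiency will be low, all recovered cells will be plated on 25 µg/mL kanamycin. We will allow three to five days for M. smegmatis, or three weeks for BCG.
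4. A small portion of each ligation will go into DH5α. Recovery of the wild type alone will suggest selection against the variants. Any rare variant clone will be fully sequenced for inactivating changes. If the wild type also fails, we will first troubleshoot the ligation and cells.
5. Mycobacterial colonies will be screened by PCR across a vector-insert junction, which shows orientation and excludes chromosomal trpE. Higher vector-only background will mean screening more colonies.
6. Acceptance will require the expected digest and a correct sequence across the promoter and entire insert. Both checks will use amplicons, avoiding plasmid rescue in E. coli.
7. Susceptibility will be compared in tryptophan-free medium. Feedback-resistant alleles are dominant and should reduce it, while the wild-type construct should resemble empty vector.

Support for this route is limited and qualitative, toxicity is inferred, and its application to M. smegmatis is an extrapolation. Step 4 checks whether our alleles meet the obstacle.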